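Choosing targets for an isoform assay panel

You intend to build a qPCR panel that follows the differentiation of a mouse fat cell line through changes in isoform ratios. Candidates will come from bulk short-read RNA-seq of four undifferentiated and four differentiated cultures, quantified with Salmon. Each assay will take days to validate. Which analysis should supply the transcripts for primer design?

**Risk.** Reads shared between isoforms inflate count variance, and an unsuitable pairing of counts and test can fill the panel with false switches.

**Remedy.** Generate 100 Gibbs resamples per culture and load them with catchSalmon. Take `catch$counts / catch$annotation$Overdispersion`, filter and normalize, then select transcripts using edgeR's glmQLFit and diffSplice.

**Other tools.** In simulated data, this division repairs DEXSeq's false discovery rate (FDR) for genes only, so don't pick individual transcripts with it. DRIMSeq hardly improves and is best dropped. Division damages satuRn's rankings, so leave its counts raw.

**Is the remedy sure to work?** No. It gives the best ranking and controls FDR in two-group simulations with twofold changes and little biological variation, but results are mixed across labs. How much the division itself adds is also uncertain.

**Before ordering.** Simulate several read sets resembling your cultures, with known switches and unchanged genes. Quantify them and test both inputs. Discard options with excessive FDR, and design primers from edgeR's divided-count results unless it fails or a surviving option is clearly more powerful.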